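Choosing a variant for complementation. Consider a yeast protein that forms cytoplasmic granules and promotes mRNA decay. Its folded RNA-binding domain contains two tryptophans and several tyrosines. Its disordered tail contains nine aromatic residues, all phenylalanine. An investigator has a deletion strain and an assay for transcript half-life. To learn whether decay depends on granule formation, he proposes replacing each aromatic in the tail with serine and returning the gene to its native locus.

The proposed variant is appropriate. Aromatic types need separating when a substitution would remove several together. In TDP43, that sacrifices two splicing-supporting tryptophans outside the spared helix, when altering phenylalanines would have been enough to stop condensation. This tail contains one aromatic type, and the tryptophans and tyrosines lie in the untouched domain. Make all nine changes, verify granule loss at wild-type abundance, and compare half-lives with the wild-type and deletion strains. Normal decay argues against a requirement for visible granules, while slower decay alone leaves the cause unsettled.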